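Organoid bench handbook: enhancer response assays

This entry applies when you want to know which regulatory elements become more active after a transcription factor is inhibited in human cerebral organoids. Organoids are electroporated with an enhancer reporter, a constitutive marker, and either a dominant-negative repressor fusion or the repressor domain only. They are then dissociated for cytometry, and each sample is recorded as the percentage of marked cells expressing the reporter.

Judge every candidate against an enhancer from an unrelated cell type in the organoid.

1. Choose a detectably active reference in the same backbone, because enhancerless vectors can miss general increases. Neither it nor its cell type should depend on your factor.
2. Test it with both effectors, because fusions can boost unrelated reporters roughly two- to fourfold. That estimate is tentative and may differ in organoids.
3. Divide each candidate's fusion/control fold change by the reference's, to discount the shared boost.
4. Accept significant rises only when this ratio is reproducibly and clearly above 1, since background can be significant too.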